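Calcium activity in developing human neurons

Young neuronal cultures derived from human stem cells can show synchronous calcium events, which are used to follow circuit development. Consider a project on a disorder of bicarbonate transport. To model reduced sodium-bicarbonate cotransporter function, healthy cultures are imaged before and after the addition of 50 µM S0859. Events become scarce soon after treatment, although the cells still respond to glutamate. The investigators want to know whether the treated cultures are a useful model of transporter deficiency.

Synchronous calcium events arise when connected neurons depolarise together and admit calcium. Immature neurons often hold enough chloride for GABA-A receptors to supply part of that depolarisation. Events can then be lost either because ion gradients change or because the receptors stop conducting.

S0859 may cause the latter. Within minutes, 50 µM can extinguish postsynaptic GABA-A responses without inhibiting glutamatergic currents. The surviving glutamate response therefore offers no assurance, and the cultures might be modelling receptor blockade. Showing acidification or recovery on washing would leave that possibility open. The block has been characterised only to a limited extent, in hippocampal culture, and must be checked in these cells.

Begin with cultures of the same differentiation age and use the imaging dose and duration. Silence firing with tetrodotoxin, because a quieter network produces fewer spontaneous currents even when its receptors work. Give local pulses of 30 µM isoguvacine at baseline, in the drug and after washing. Record whole-cell at several holding potentials, with known chloride and a strongly pH-buffered pipette solution.

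Next, fit each set of currents to I = g(V − E_GABA). A shift in E_GABA points to altered gradients, and a reduction in g points to receptor inhibition. Calculate 1 − g_drug/g_baseline and compare it with the decline in vehicle. If there is excess loss, choose a gabazine concentration that matches it and repeat the imaging. Similar suppression means the receptor effect could explain the missing events.

Finally, delete or knock down the transporter and test recovery from an acid load, as resting pH may be unchanged. If S0859 still suppresses events in a knockout, that isoform is unnecessary for its action, although related transporters remain candidates. Attribute the phenotype to transport only if the edited cultures lose events while retaining GABA-A conductance. Until then, describe suppression by S0859 with the two mechanisms undistinguished.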